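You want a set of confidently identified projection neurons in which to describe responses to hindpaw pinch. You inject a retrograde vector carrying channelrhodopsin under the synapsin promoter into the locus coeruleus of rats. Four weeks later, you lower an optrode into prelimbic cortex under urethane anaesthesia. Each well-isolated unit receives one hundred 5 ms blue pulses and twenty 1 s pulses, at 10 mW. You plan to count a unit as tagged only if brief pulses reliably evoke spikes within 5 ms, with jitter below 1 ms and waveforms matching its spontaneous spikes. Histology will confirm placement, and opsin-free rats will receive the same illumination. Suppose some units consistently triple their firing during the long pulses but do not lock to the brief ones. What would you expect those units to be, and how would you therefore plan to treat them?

A second of light gives a unit several ways to speed up. It could be warmed, respond to the animal seeing the light, receive excitation from tagged neighbours, or slowly depolarize through its own channelrhodopsin. Heating is conceivable at 10 mW, but both it and visual responses should appear in my opsin-free rats. If those animals show nothing similar, I am left with synaptic drive or weak direct drive.

How much net excitation would an opsin-negative neighbour receive? Cells projecting to the locus coeruleus are a small fraction of prelimbic neurons, and their connections to other pyramidal cells are sparse and mostly weak. They also recruit interneurons, which inhibit nearby pyramidal cells densely. Over a full second, excitatory input to somatostatin interneurons tends to facilitate, sustaining that inhibition. Under anaesthesia, I would expect most pyramidal neighbours to be unchanged or suppressed. The cells most likely to triple their firing through synapses are the interneurons themselves.

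Weak direct drive fits easily. Retrograde infection delivers variable numbers of vector genomes, and light fades steeply with distance from the fibre. A small photocurrent may fail to reach threshold in 5 ms, which is shorter than a typical pyramidal membrane time constant, yet raise firing substantially when maintained. Failure to lock therefore says little against a cell projecting to the injection site.

That matters for any comparison I make. If I called these units non-projecting, I could put real projection neurons in both groups and blur a difference in their pinch responses. If I called them tagged, I could admit interneurons and the occasional synaptically driven pyramidal cell to a set whose value lies in its certainty.

I expect the broad-spiking ones to be mostly weakly driven projection neurons, and any narrow-spiking ones to be mostly interneurons, although I am only moderately sure and waveform is an imperfect guide. I will keep my strict criteria and report these units separately as light-responsive but unidentified, excluding them from both the tagged set and any comparison group.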